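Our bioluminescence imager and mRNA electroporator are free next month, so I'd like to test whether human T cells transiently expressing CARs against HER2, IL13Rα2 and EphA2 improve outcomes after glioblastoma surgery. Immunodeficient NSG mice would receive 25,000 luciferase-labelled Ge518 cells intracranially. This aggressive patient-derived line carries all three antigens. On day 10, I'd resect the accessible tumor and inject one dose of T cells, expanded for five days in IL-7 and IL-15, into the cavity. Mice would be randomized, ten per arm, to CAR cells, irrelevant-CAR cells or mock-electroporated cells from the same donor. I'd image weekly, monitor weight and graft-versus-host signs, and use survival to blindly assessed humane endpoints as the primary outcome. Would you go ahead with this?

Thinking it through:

CAR expression from electroporated mRNA fades within about a week, so a single dose has little time to work against an aggressive tumor. Here, though, the cells go straight into the cavity when tumor burden is lowest, and T cells can kill within hours of contact. All three antigens are present, making escape through loss of one unlikely over that interval. Distant infiltrating cells may survive, but killing ninety percent of the residue would buy more than three doubling times, which could show up as longer survival. If brief expression achieves less, that is a fair answer about this treatment.

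A benefit could also come from donor T cells recognizing mismatched HLA on Ge518, or from nonspecific killing after cytokine expansion. Both control arms share the donor and preparation, and the irrelevant CAR also accounts for carrying a receptor, so an advantage over them would point to antigen recognition.

Graft-versus-host disease could confuse survival, because human T cells persist in NSG mice after the CAR has gone and cause weight loss, as tumors do. However, it usually takes several weeks and substantial systemic engraftment. A single local dose against a fast-growing tumor makes it less likely to dominate, all arms receive T cells, and its signs are already being monitored.

Uneven resection will add scatter, since a twofold difference in residual tumor shifts survival by about one doubling time. Randomization keeps that from systematically favouring an arm, and ten mice per group can detect a shift of roughly 1.3 standard deviations, reasonable for a first efficacy test. Surgery can also alter luciferin delivery and light transmission, but that applies to every arm, and the primary outcome does not depend on imaging.

Yes, I would go ahead as planned. I cannot be sure the treatment will extend survival, but I am fairly confident that this design would detect a substantial benefit and attribute it correctly to the CARs.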